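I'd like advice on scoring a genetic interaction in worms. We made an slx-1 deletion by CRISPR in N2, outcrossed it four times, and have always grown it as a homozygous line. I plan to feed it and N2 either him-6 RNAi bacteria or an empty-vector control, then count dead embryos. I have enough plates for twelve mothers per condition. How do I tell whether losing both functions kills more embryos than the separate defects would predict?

A standard comparison of the four groups will answer this. Viability estimates for this gene pair can mislead when the mothers descend from a balanced stock. In particular, double homozygotes from him-6/nT1 parents can look completely inviable, while those from an hT2 stock leave some live progeny. Your deletion has always been grown as a homozygous line, and you are reducing him-6 by feeding. There is no parental balancer, so you can proceed with the strains you have.

1. Synchronize both strains and start them on the RNAi and control bacteria at the same stage. Use one temperature and one batch of plates.
2. Place twelve L4 hermaphrodites from each condition on individual plates with the same bacteria, and code the plates so that you score them blind.
3. Transfer each mother daily until she stops laying fertilized eggs.
4. At least 24 hours after each transfer, count larvae and unhatched eggs, leaving out unfertilized oocytes.
5. Calculate each mother's progeny viability as larvae divided by the sum of larvae and unhatched eggs. Average these values within each condition.
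6. Call the mean for N2 on empty vector W, the deletion on empty vector A, and N2 on him-6 RNAi B. Independence predicts A × B / W for the deletion on him-6 RNAi.
7. Divide the observed combined viability by that prediction. Obtain a confidence interval by resampling mothers within each condition, since eggs from one mother are not independent replicates.
8. Check the knockdown in both strains, for example by quantitative RT-PCR, and repeat the experiment on separate days.

A ratio reliably below one indicates a synthetic reduction in viability. Describe it as an interaction between the deletion and him-6 knockdown, because RNAi may leave some activity. A ratio near one would not exclude an interaction with a him-6 null allele.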